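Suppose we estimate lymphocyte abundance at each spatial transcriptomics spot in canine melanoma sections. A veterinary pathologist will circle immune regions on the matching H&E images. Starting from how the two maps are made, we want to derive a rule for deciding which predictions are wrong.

Predictions arise at every spot, whereas circles arise only where someone draws. An uncircled detection is therefore either mistaken or an undrawn infiltrate. Such omissions occur in human breast cancer; for canine melanoma, treat completeness as unknown. Separating the possibilities requires an independent look, hence a second pathologist grading H&E crops blind. Interpreting those grades requires a background and a positive standard, hence random and circled spots. Real infiltrates should outgrade the background. So keep circles positive, and have strong uncircled predictions graded among equally many random spots, plus circled ones, before declaring them wrong.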